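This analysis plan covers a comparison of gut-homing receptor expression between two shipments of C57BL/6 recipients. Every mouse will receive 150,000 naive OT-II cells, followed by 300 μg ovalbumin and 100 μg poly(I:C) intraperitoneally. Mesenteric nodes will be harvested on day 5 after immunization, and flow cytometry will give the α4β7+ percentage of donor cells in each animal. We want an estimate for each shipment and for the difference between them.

Transfer size affects this measurement when nodes are sampled early. On day 3 of this immunization, mice given 50,000–200,000 OT-II cells have a higher α4β7+ donor fraction than mice given 5,000, and a readout on that day needs a matching low-dose group. Our harvest falls on day 5, when the fractions are similar across those doses. The planned 150,000 cells lie within the standard range suited to that day, and a smaller transfer would reduce the number of donor cells recovered. We will therefore use the single dose as planned.

Samples from both shipments will be stained together and gated with their identities concealed. We will select live, single CD4 T cells, identify donors by their congenic marker, and set the α4β7 boundary using a fluorescence-minus-one control. Each animal will contribute one value, calculated as 100 times its α4β7+ donor count divided by its total donor count.

We will plot the individual values and report each shipment's mean, followed by the difference between shipments and its 95% Welch confidence interval.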